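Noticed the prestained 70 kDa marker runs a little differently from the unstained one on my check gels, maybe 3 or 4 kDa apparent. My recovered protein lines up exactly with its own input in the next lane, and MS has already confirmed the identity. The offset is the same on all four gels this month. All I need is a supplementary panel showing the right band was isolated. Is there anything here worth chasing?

No, there is nothing here worth chasing. Prestained markers carry covalently bound dye that changes their mobility, so a consistent offset of 3 or 4 kDa at 70 kDa is normal. Your protein comigrates with its input and MS confirms its identity, which is all the evidence the panel needs.

To finish it:

- Use your cleanest existing gel, with the ladder, input and recovered protein together in one unspliced image.
- Label sizes from the unstained ladder if it is on that gel, since it is the more accurate one. Otherwise, use the prestained ladder's stated values for your buffer system.
- Give the gel percentage, stain, ladder and amounts loaded in the legend, and point to the MS data.
- Keep the uncropped scan, as many journals ask for it.

The legend could read: "The recovered protein comigrates with the corresponding band in the input, and its identity was confirmed by mass spectrometry." If both ladders are visible, add that the prestained marker migrates slightly differently because of its bound dye.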